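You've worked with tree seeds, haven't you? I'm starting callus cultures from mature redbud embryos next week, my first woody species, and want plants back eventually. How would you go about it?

I haven't handled seeds myself, but for redbud I'd run direct shoot cultures alongside the callus. Mature embryos tend to callus much more readily than that callus regenerates, so cotyledonary nodes are your safer route to plants.

The seed coat is hard, so nick it or give seeds about 30 minutes in concentrated sulfuric acid, with proper protection and thorough rinsing. Disinfect for 15 minutes in 1% sodium hypochlorite, rinse three times, and soak in sterile water for a day or two until swollen. Excised embryos generally grow without chilling.

For callus, try MS or Woody Plant Medium with 3% sucrose and 0.5, 1 or 2 mg/L 2,4-D, with and without 0.2 mg/L BA, in darkness at 25 °C. Use about twenty embryos per treatment. After four to six weeks, move firm, nodular tissue to hormone-free medium for embryos, or to 2 mg/L BA in the light for shoots. Transfer sooner if it browns. If every 2,4-D treatment gives only brown, dying callus, try MS with 1.5 mg/L BA and 0.2 mg/L NAA and keep any green, compact tissue. Mature Catalpa bungei embryos can need that cytokinin-rich balance, though redbud may differ.

Germinate another batch on plain medium, which also checks viability. Put their cotyledonary nodes on 2 to 4 mg/L BA, adding 0.1 mg/L thidiazuron if few shoots form, and root on half-strength medium with about 1 mg/L IBA.

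If you specifically need somatic embryos, collect green pods in summer, since immature embryos are the better established source in redbud.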